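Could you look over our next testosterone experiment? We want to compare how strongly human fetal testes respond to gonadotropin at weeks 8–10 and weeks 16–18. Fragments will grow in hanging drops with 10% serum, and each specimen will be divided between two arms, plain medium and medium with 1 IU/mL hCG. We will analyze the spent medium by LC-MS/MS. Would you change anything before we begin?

The natural first choice is to compare hCG-treated fragments with untreated ones from the same fetus, and here it is correct.

Adding hCG becomes a concern when these explants are meant to model androgen deficiency. Ketoconazole lowers their testosterone without it, and there is a little evidence that putting it in all arms can leave no clear suppression. Labs differ on this, so such models need checking with and without hCG. Neither of your arms contains an inhibitor, and stimulated secretion is the very thing you want to measure.

Distribute several fragments of about 1 mm³ to each arm, one per 40 µL drop. Collect and replace the medium every 48 hours, keeping early and late samples apart. Check that the readings are quantifiable, average the replicates, and divide stimulated by unstimulated testosterone for each fetus. Compare the log ratios between age groups with the fetus as the unit, and show absolute output too, since baselines may differ with age. Keep the hCG and run the experiment as designed.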